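A fisheries analyst naturally assumes that a boat required to report its position will register inside the harbour whenever it docks. But transmitters can fall silent near port. Counting only calls with an in-port position misses real visits and merges separate trips.

In metabolite mass spectrometry, a default intensity filter can keep a compound's main ion while deleting the faint companion ions needed to infer its mass. Detection looks healthy, yet identification fails. In each case, conspicuous examples pass a test that other real ones cannot.

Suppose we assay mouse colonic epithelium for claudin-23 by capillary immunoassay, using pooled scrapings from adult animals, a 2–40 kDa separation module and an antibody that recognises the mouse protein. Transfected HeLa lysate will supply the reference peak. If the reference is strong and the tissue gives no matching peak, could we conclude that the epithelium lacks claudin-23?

Here the reference defines what counts as a detection, and anything that behaves differently will be scored as missing. The separation range corresponds to the harbour boundary, and the strong reference to the reassuring main ion. The risk is a false report of absence.

A transfected control does not establish where a native claudin migrates. On gels, claudin-23 runs near 32 kDa in transfected HeLa cells but near 130 kDa in human T84 cells, probably as an SDS-stable oligomer. A shift in mouse tissue or capillaries is only a suspicion. Unlike a software filter, however, this range cannot be relaxed afterwards, so test it at the bench.

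1. Use a module covering roughly 12–230 kDa, and inspect the entire trace.
2. Run matched wild-type and knockout epithelium.
3. Accept peaks that disappear in the knockout, at any mass.
4. Report their positions with the lysis, reduction and heating conditions.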